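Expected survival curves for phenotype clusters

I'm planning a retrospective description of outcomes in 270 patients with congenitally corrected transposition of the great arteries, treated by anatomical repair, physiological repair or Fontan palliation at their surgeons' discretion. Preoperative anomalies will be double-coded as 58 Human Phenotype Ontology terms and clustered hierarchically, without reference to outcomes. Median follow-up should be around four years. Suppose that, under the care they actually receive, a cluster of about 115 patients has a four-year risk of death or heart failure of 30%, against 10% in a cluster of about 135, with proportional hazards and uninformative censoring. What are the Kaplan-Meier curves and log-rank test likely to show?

The obvious expectation is two clearly separated curves and a significant log-rank test. Event-free survival at four years should be near 70% in the cluster of 115 and near 90% in the cluster of 135. Under proportional hazards, that corresponds to a hazard ratio of ln(0.70)/ln(0.90), or about 3.4.

Too few events could undo this, since the power of the test depends on events more than on patients. Complete four-year follow-up would give about 48 events, and censoring might leave roughly 40. With nearly equal groups, that gives an expected log-rank z of roughly 4 and power of around 95% or better. Rough 95% intervals at four years would be ten percentage points either side for the higher-risk cluster and six for the other, well short of closing the gap.

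Surgeons' choice of operation will probably differ between clusters, which would matter if you claimed that anatomy itself caused the difference. Your aim is to describe outcomes under the care received, and the assumed risks already include those choices. The clusters were also formed without outcome data, so the test is not circular.

The straightforward expectation therefore holds. The higher-risk curve should fall faster and stay below the other, with a gap of about 20 percentage points at four years and less precise tails beyond that. The log-rank test is very likely to be significant, typically with p around 0.001 or smaller.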